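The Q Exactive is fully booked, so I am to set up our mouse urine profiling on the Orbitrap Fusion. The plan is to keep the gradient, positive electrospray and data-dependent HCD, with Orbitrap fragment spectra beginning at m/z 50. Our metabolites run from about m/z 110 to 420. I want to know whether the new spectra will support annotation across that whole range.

An HCD spectrum arises when an isolated precursor breaks up in collisions with gas and its fragments are passed to the Orbitrap. What I see therefore depends on the instrument as well as the chemistry. On a Fusion, fragments above about five times the scan's lower limit can be poorly detected. Our start of 50, fine on the Q Exactive, could thus spoil spectra for precursors above roughly 250.

Labs get different results here, and the supporting spectra are few and unquantified, so I need my own answer. Creatinine is too light to reveal anything. I'll infuse riboflavin, at m/z 377, choosing an energy that gives fragments on both sides of 250. With all else fixed, I'll alternate starts of 50 and 85 several times and read absolute intensities.

Moving to 85 would cost me every fragment below it, so I want a clear reason. If ions above 250 consistently grow while those at 85–250 stay level, I'll run the urine from 85. Without that growth, I'll stay at 50.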